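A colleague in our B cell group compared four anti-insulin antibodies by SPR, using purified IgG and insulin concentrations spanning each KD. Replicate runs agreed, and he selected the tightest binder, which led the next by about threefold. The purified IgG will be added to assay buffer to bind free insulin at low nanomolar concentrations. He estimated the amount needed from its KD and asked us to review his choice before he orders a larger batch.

Go ahead with the tightest binder. SPR rankings can mislead when an antibody will serve as a B cell receptor, because the membrane form may capture and retain antigen differently from soluble IgG. His antibody will work as purified IgG in buffer, which is the form he measured, so expressing the panel on B cells would not inform this choice. The reproducible KD is a sound basis for selection. He can use the usual equilibrium calculation, allowing for two sites per IgG and for depletion of free insulin, and order the batch.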